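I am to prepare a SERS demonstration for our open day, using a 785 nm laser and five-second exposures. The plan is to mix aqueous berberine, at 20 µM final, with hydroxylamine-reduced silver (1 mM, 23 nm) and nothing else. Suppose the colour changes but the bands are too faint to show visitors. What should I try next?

I would be escalating from a generous dose that I had never compared with a modest one. Formation steps often have an optimum, beyond which extra input costs output. Gourd seeds soaked in dense Agrobacterium give fewer gene-silenced seedlings than those in a thinner suspension, possibly through stress.

Here the dye assembles the enhancing clusters, and an excess may restabilise the particles. I could end up discarding good silver.

So I'll try less berberine in fresh colloid: 50 µL of 20 µM stock in 950 µL, read immediately. That gives 1 µM, the sharp maximum. Signal is several times lower at 10-100 µM and undetectable at 0.1 µM. Colour change and monolayer arithmetic can't identify the peak, so I'll look for the strongest extinction band near 700 nm.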